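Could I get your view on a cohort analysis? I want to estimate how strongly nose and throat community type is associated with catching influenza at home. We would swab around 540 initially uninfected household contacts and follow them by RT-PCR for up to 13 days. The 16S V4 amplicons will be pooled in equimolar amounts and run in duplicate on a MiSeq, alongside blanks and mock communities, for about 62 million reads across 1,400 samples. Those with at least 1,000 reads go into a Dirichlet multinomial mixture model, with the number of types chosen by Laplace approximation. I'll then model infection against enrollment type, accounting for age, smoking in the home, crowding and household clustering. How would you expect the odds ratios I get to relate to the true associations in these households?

The first concern is whether uneven sequencing depth could determine community type. About 62 million reads across 1,400 samples gives roughly 44,000 each, some 44 times the cutoff, and equimolar pooling narrows the spread. Even at 1,000 reads, a taxon at 10% abundance has a sampling error of about one percentage point, whereas types typically differ by several to tens of points in their major taxa. The mixture model also conditions on each sample's read total. To manufacture an association, depth would have to reassign many samples and track later infection. That is unlikely for swabs collected before infection, with blanks available to flag contaminated, low-yield samples.

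Timing is also adequate. Influenza passes between household members in roughly three days, so 13 days covers several rounds of transmission. RNA usually remains detectable for several days, so swabbing every two or three days should miss few infections.

The scarcer resource is cases. An attack rate of roughly 15–20% would give 80–110 infections. With, say, five similarly sized types, each would contain about 20, and a pairwise odds ratio would have a 95% interval extending roughly twofold either way, somewhat more with clustering. That uncertainty is much larger than any likely effect of depth.

The odds ratios should therefore be reasonable estimates of the true adjusted associations in these households, perhaps pulled slightly towards one by samples lying between types. A threefold difference in odds should usually be visible, while a 1.3-fold difference will probably remain unresolved. They should be reported as odds, since risks of 10% and 20%, for example, give an odds ratio of 0.44 against a risk ratio of 0.50. The analysis is sound as planned.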